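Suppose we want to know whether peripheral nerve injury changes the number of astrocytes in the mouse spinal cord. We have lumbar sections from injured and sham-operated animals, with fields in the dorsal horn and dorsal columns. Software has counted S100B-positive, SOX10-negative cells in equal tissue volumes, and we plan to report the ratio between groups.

A cell enters the count only if it is labeled. If a volume contains N astrocytes and a fraction c express the marker, perfect scoring gives n = cN. Therefore:

n(injured)/n(sham) = [c(injured)/c(sham)] × [N(injured)/N(sham)].

The measured ratio equals the true ratio only when c is the same in both groups. If c rose from two thirds to one, an unchanged population would appear to grow by half. Better segmentation would leave that error intact.

Nor can c be borrowed from nearby tissue. Within the mouse corpus callosum, S100B appears to capture almost all GFAP-positive cells medially but sometimes only about two thirds laterally. That pattern is thinly documented and supplies no value for spinal cord.

To estimate c, add GFAP to the stain in every region and group. Sort SOX10-negative cells into GFAP alone (G), S100B alone (S) and both (B). With U astrocytes carrying neither, N = G+S+B+U. Because U is unobserved:

c(S100B) ≤ (S+B)/(G+S+B)

c(GFAP) ≤ (G+B)/(G+S+B)

Choose the marker whose bound is high and stable across groups, and describe the outcome as a ratio of marker-positive astrocytes.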